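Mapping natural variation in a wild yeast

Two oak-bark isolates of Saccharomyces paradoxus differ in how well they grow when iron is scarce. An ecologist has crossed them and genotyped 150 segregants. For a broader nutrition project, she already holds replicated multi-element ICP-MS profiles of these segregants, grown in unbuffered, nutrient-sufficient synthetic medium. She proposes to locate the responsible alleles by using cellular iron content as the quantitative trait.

A weak uptake allele may leave no peak on a map of iron content. In the close relative S. cerevisiae, well-nourished cells with impaired high-affinity uptake can accumulate molybdenum while iron, copper, cobalt, manganese and zinc barely move. Other laboratories find lowered iron or copper, so Mo, Fe and Cu should each be mapped.

Support for the Mo-only response is limited to one screen in synthetic medium, and transfer to another species must be checked. The ecologist should first confirm that iron limitation, and ideally deletion of FET3, FTR1 or CTR1, raises Mo in the stronger parent under her harvest and washing conditions.

If it does, she can correct each trait for biomass and plate and scan for linkage. An allele that raises Mo, even at normal iron, is provisionally read as causing iron deficiency. Its interval should be searched for iron-handling and copper-supply genes before sulfate transporters. Impaired mitochondria are the leading alternative, especially where K and Mn fall too.

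Allele swaps then allow direct tests of chelator tolerance, iron-regulon expression, rescue by either metal and respiration on glycerol.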